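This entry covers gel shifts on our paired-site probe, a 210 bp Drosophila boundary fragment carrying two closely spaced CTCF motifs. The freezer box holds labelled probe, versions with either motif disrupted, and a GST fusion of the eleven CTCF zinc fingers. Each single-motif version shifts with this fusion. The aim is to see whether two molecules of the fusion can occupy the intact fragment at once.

1. Use the stocked fusion. Untested sites call for full-length GST-CTCF because the fingers alone can miss real sites, but this fusion already binds both of these.

2. Titrate it against the intact probe and run a native gel, since the short fusion can resolve single and double occupancy.

3. Run the single-motif versions alongside to mark the singly bound position. Include GST alone and unrelated DNA to check specificity.

4. Read a second, slower complex unique to the intact probe as double occupancy, because it requires both motifs.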